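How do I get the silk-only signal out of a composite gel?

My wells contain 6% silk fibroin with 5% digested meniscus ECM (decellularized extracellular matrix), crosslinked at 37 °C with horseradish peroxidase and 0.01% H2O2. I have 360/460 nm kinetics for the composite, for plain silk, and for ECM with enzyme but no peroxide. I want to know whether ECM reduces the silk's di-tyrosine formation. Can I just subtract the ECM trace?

No, because that ECM never reacted. Given both enzyme and peroxide, meniscus ECM can dim for approximately ten minutes, and stronger peroxide dims it more. Your control misses this, as does a time-zero reading, so lost background could pass for inhibited crosslinking.

Repeat the run with 5% ECM wells receiving both reagents, reading before addition, just after, and every five minutes or faster. Call the time of their lowest average reading tmin. From there onward, compute E(t) = F(t) − F(tmin), and note the drop, D = F(0) − F(tmin). Check every batch, since little is known about how the dip varies.

Subtract starting values from the silk and composite curves, then compare the composite with silk plus E(t). If it falls short but adding D to its plateau closes the gap, you have not established inhibition. If it runs higher, silk may be limiting the dimming or bonding to ECM, and fluorescence cannot say which. Because the components need not add up, even the proper ECM trace cannot be relied on to isolate the silk signal.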